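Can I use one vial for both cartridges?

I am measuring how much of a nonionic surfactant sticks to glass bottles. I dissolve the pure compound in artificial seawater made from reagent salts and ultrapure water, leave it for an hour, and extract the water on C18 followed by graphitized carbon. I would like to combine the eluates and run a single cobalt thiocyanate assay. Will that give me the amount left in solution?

Your water contains just one surfactant, and it is nonionic, so go ahead and combine the eluates. Keeping them apart matters in mixed samples, where the cartridges partly separate classes that interfere in dye assays: anionics hide cationics, and cationics boost nonionic readings. You have neither charged class, and both cartridges are collecting the same compound. Dry the combined eluate, redissolve it in a known volume, and assay it against a procedural blank. Multiply the concentration by extract volume over sample volume, and check extraction recovery as usual before attributing losses to the glass.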